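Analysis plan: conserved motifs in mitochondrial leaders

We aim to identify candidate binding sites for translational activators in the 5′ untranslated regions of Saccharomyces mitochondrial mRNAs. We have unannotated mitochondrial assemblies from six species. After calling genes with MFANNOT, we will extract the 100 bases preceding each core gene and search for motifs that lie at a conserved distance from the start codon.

Because every window is anchored on a start codon, genes will be called under code 4 (`-g 4`). Code 3 would let MFANNOT begin genes at upstream AUA triplets, which are not established initiators. That would shift our windows and mislabel the nearest part of the leader as coding DNA. We will translate the joined exons separately under code 3, the true Saccharomyces code, and align the products with curated proteins. A window will enter the motif search only once its anchor is confirmed as the AUG encoding the conserved first methionine.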